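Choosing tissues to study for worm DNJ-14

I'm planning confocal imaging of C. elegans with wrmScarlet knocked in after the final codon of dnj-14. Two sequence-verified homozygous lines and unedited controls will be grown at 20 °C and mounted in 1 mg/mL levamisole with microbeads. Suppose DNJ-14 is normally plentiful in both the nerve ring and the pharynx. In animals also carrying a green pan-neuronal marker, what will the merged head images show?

Endogenous fluorescent tagging works best on abundant proteins that have a free terminus and sit in a near-neutral compartment, so it's worth checking whether DNJ-14 fits. The main question is whether the tag disturbs it. Cysteine string proteins attach to membranes through palmitoylated cysteines in the middle of the chain, and their J domain lies towards the N-terminus. There is no terminal lipidation signal for wrmScarlet to block, and the tag hangs from a flexible tail facing the cytosol, where it should fold and fluoresce normally. A subtle functional change is possible, but altering your tissue pattern would take severe destabilisation or mistargeting, which is unlikely. The native promoter and introns also remain in place.

The method also relies on neighbouring tissues being optically separable. The nerve ring wraps closely around the pharyngeal isthmus, so a maximum projection can superimpose pharyngeal red and neuronal green. However, these structures are micrometres across, and single confocal sections will distinguish them. Head autofluorescence should be small beside a plentiful protein, as your unedited controls will let you check.

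I would expect partial overlap in the merged images. The nerve ring should carry both signals and look yellow or orange, depending on display settings, while the pharynx should be mainly red, with green or doubly labelled pharyngeal neurons within it. Many neuronal cell bodies may look greener than the ring because DNJ-14 should concentrate at synapses. Both lines should show this pattern, and you can go ahead as planned, judging overlap in single sections.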